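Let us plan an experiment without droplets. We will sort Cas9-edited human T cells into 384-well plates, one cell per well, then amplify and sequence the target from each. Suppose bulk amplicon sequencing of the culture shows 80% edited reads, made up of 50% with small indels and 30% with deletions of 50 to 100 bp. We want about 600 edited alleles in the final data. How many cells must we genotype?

An allele enters your results only after it has been amplified, sequenced and recognized by software, and the plate and bulk assays each do those things their own way. Dividing 600 by 0.80 assumes that they count alike.

That assumption can fail. At a PDCD1 site rich in long deletions, in primary human T cells, the droplet platform Tapestri reports substantially fewer edited alleles than bulk, with deletions over about 40 bp scarcer. Whether plates behave that way isn't established, but our target carries the same warning sign.

So run one edited pool through both assays first. Plot indel lengths as fractions of all alleles, unedited ones included. If the plates fall short only among long deletions, by more than replicates vary, size from the plate rate. If the histograms match, use bulk.

What do we pencil in meanwhile? Take the small-indel fraction, 0.50. It is uncalibrated and may oversize the job, because it writes off every long deletion. At two alleles per cell, 600/(2 × 0.50) gives 600 genotyped cells, against 375 from total editing. Budget for 600, and let the pilot set the final number.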